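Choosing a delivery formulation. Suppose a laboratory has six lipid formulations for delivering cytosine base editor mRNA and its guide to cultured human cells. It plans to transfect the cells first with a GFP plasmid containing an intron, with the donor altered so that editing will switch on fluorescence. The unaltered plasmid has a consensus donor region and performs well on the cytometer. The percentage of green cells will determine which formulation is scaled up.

Put two hits in the donor region, and arrange for editing to remove one. For example, place an editable C at intron position two and also change position one, keeping the last exon base and positions three to six at consensus.

The C alone would be insufficient. With good flanks, either single donor substitution leaves much of the population fluorescent, probably through sustained U1 pairing and high plasmid dosage. Even a useless formulation would look successful. That same tolerance allows a partly repaired double mutant to light up.

Since this behavior is established for only one intron in two cell lines, clone several starting and edited forms. Test them without editor beside the parent, including a transfection marker, and retain a dark and bright pair. Verify that nickase alone produces nothing.

Then calculate each formulation's score as its percent positive divided by the identically gated percent positive of the cloned edited form. Consult intensity when percentages saturate. Before scaling up, sequence edited reporters and test cloned bystander products, which may have lost fluorescence.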